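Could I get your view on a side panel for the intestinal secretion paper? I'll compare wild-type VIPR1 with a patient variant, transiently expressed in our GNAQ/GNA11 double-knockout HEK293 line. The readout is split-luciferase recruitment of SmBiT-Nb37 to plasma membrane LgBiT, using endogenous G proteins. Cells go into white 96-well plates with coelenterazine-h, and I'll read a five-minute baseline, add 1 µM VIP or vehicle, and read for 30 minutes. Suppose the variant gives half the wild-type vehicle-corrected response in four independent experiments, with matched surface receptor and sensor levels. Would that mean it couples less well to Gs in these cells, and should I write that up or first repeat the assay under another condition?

We are relying on Nb37 recruitment to stand for Gs coupling, so it is worth asking whether a variant could couple normally and still give half the light. Nb37 recognises the open, nucleotide-free state of Gαs that an active receptor generates. That puts us close to the coupling event, without the amplification that can hide a defect in a cAMP assay. With surface receptor and sensor matched, the simplest expression artefacts are already covered.

The strongest contrary case is that we only watch the plasma membrane. VIPR1 internalises and can keep signalling from endosomes, so a variant that leaves faster might lose surface signal despite coupling well. However, that would mainly change the decay, whereas weaker coupling should reduce the initial rise as well. Likewise, a constitutively active variant could show a smaller increment because it starts higher. We have no particular reason to expect either, and the baseline and time course already record what we need to recognise them.

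Could the cell background mislead us? VIPR1 can also engage Gq, but removing Gq and G11 eliminates that competition and its downstream calcium and PKC feedback, while leaving Gs available. Both receptors see the same background, and our claim is limited to these cells. Any endogenous VIP receptor would add a shared response, tending to shrink the difference.

At 1 µM, VIP should be far above the concentration needed to occupy the wild-type receptor, so a modest affinity loss would not halve the response. Coelenterazine-h decays over this period, but parallel vehicle wells account for that drift. Four independent experiments are reasonable for a twofold effect in a side panel.

We should write it up without another condition. I am reasonably confident that the result would mean reduced Gs coupling at the plasma membrane in these cells at 1 µM VIP. Show the full traces, including baselines, alongside the matched expression data.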